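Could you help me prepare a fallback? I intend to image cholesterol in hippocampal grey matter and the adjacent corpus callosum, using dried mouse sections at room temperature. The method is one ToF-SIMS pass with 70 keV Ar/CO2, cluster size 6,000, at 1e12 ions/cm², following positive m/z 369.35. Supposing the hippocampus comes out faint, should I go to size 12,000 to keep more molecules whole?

Your fallback treats a shortage of signal as an excess of damage. Signal can equally be short because too little is lifted off or ionised, and then softening each impact further makes matters worse.

Doubling your cluster size would take you from about 0.3 to 0.15 eV/u, beneath the level of roughly 0.2 where yields drop. The hippocampus would probably dim again, and two faint images might persuade you that it holds hardly any cholesterol.

Keeping molecules whole does not guarantee counting more of them. For your ion and conditions, the harsher 40 keV C60 outperforms Ar/CO2, perhaps because each hit removes more. However, laboratories disagree about how well C60 reveals grey matter, so I would go first to water clusters, which enhance ionisation and show both grey and white. Use about 20,000 molecules at 70 keV. Water is also the choice for negative m/z 385.35, but its positive-mode advantage over C60 on films may not carry into brain. Test that on leftover sections at identical dose, averaging five areas each of hippocampus and callosum, and keep the beam that shows hippocampus most clearly.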